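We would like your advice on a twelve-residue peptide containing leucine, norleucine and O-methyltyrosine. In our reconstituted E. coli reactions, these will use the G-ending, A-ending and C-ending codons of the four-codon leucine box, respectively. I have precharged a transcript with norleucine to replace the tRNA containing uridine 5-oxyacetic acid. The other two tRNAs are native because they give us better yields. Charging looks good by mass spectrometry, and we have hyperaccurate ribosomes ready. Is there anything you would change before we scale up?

Yes, make the other two tRNAs as transcripts as well, so that all three compete on similar terms. Your native leucine carrier has a wobble C and can outcompete the weaker transcript at the A-ending codon. Keep the hyperaccurate ribosomes, but remember that they block G:A mismatches there while allowing C:A.

Leucine and norleucine have identical masses, so your product spectrum would hide this error. First compete equal amounts of the transcripts, charged with different leucine isotopologues, on one reporter per codon. Confirm that each intended reader dominates the overlap-corrected signal, then recheck with your analogues and labelled leucine.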